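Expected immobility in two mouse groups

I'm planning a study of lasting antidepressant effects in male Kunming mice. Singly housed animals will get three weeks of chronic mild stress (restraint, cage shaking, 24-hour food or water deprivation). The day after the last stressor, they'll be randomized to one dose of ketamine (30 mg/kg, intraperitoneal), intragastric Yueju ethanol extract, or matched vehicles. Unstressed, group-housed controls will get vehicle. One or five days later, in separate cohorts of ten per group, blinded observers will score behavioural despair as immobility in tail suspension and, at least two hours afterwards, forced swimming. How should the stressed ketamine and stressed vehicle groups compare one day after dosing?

The straightforward expectation is that ketamine-treated mice will be less immobile than stressed vehicle mice in both tests. Chronic stress tends to increase immobility, and ketamine's antidepressant-like effect typically persists a day after a single dose.

A general change in movement could undo that interpretation, since 30 mg/kg ketamine can cause hyperactivity and unsteadiness, and a stimulated mouse struggles more. However, those effects subside within roughly an hour or two, and ketamine's half-life in mice is on the order of tens of minutes. By 24 hours, essentially none remains to stimulate them. Any sluggishness from restraint, deprivation or single housing is shared by these two groups, which are randomized after the same stress and both tested about two days after it ends.

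Locomotor effects are therefore unlikely to explain a difference at this time point, and the expectation holds. The stressed ketamine group should show less immobility in tail suspension and forced swimming, probably approaching unstressed control levels, consistent with an antidepressant-like effect that outlasts the drug.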